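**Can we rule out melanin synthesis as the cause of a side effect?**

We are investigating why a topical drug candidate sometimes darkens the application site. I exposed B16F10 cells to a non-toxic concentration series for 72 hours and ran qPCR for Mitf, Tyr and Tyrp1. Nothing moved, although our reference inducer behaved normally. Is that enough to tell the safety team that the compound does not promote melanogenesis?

Most people would first try more compound or a longer exposure. Neither replaces what the dish is missing, which is input from keratinocytes. A drug that heightens the response to their αMSH could darken skin yet do nothing in monoculture. Your reference inducer brings its own stimulus, so its success leaves this possibility open.

Run an αMSH series from 0.02 to 20 nM and pick the highest level that changes neither transcripts, tyrosinase activity nor melanin. A reasonable first guess is 0.2 nM. Then repeat your drug series with and without that background, adding both together and keeping the solvent constant.

After 72 hours, express drug plus hormone relative to hormone alone, and look for an interaction in a two-way ANOVA on ΔCt. Follow any dose-dependent rise with tyrosinase and melanin assays on the same background.

For now, tell the team that potentiation has not been tested. The evidence for this design is narrow, and applying it to drug safety is an extrapolation, so neither outcome settles what happens in people.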